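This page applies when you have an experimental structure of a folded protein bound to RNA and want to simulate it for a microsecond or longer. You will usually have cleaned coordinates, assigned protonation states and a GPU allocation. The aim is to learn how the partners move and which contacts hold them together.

1. Mark long loops, termini, metal sites and intricate RNA folds, because these are vulnerable. Restrain structural metals unless you are studying their release.
2. Use fixed-charge water with matching ions. Polarizable O3P promises to soften overly strong electrostatic contacts, but with ff19SB/OL3 it can disorganize the protein within hundreds of nanoseconds.
3. Build both ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E. OPC can itself disrupt interfaces and RNA folds over microseconds. Evidence for interface loss is thin, so test your own complex.
4. Add at least 10 Å of water and 0.15 M salt, then minimize. Equilibrate with restraints on all solute atoms, heavy atoms, the backbone and finally nothing, so that strain relaxes gradually.
5. Run about four 500 ns replicas of each before extending. Track interface and RNA tertiary contacts to the end, because failure can come late.
6. Calculate protein and RNA RMSD separately, since normal RNA can hide a failing protein. View mobile regions before crediting them as better sampling, because unraveling also adds motion.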